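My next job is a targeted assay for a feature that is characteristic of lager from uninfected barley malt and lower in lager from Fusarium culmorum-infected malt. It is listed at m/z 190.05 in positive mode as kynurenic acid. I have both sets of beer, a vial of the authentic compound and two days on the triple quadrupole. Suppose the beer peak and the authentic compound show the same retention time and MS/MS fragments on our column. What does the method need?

I need to know whether the vial holds the same molecule as the beer peak, because a transition only sees compounds that produce its fragment. Formula and a broadly similar spectrum would not tell me. The elevated m/z 323.14 feature in infected-malt lager passes on both counts as N-coumaroylserotonin, yet it elutes at another time and gives 131.05 where that standard gives 147.04. A method taken from that standard could miss it.

Here, though, I have agreement with authentic kynurenic acid in retention as well as fragmentation. That answers the question, and the ordinary route applies.

On the first day I'll infuse the standard, select the 190.05 precursor, and optimize collision energies for a strong quantifier and a second fragment as qualifier. I'll set the acquisition window from its retention time. On the second day I'll run calibrators, blanks and the usual matrix-effect checks, followed by both sets of beer. The results will go out under the name kynurenic acid, measured with the standard's transitions.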